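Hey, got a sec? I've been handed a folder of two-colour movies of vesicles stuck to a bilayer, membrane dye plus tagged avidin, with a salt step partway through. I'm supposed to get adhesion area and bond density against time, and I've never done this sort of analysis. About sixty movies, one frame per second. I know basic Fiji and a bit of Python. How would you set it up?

I'd work out the method in Fiji on three movies (good, average and ugly), then batch it in Python with scikit-image. Assuming the movies are focused on the bilayer, the bright avidin patch gives adhesion area, and its excess brightness gives relative bond density.

1. Make a spreadsheet of filename, condition, pixel size, imaging settings and salt addition frame. Open the originals with Bio-Formats, flag saturation or focus jumps, and save a generous TIFF crop around each vesicle.
2. Subtract the camera or detector offset and correct uneven illumination. Ask for a sample with membrane dye alone to check bleed-through.
3. Segment the avidin patch in every frame, since contacts move, spread and shrink. Start with a one-pixel Gaussian blur and Otsu threshold, then follow the object overlapping the previous mask. If avidin contrast is weak, segment the membrane footprint instead.
4. Save the area both with and without holes filled, because a salt step can create water pockets inside the contact. These push even tightly packed bonds aside, leaving dark holes in the avidin, so the outline can grow while the adhered area barely changes. Check that holes match lifted membrane in the dye channel, and report the unfilled area as adhesion area.
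5. Measure unsmoothed avidin intensity inside the patch, excluding holes and a two-pixel rim, and in a nearby ring of bare bilayer. Patch minus ring estimates bond density. Dividing that by the ring compensates for shared brightness changes, provided the salt doesn't alter the ring itself. Multiply by the unfilled area to distinguish bonds being lost from bonds moving or packing closer. A steady total as holes open suggests they moved intact.
6. Export one CSV row per vesicle per frame, plus a movie with the outline overlaid. Watch those overlays, as they reveal errors fastest. If thresholding often fails, try ilastik.
7. Align traces to the salt step and normalise to each vesicle's baseline. Leave blurred frames as gaps, and summarise by chamber, since its vesicles share one addition.

Absolute bonds per µm² require a fluorescence standard imaged with identical settings, so ask whether one exists. Otherwise, report relative density. Before running all sixty, shift the threshold by 10% each way and check that the trends survive.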